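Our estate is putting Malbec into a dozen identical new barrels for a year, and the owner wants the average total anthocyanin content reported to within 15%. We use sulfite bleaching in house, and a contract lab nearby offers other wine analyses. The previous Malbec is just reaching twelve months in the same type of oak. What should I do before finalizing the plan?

Have separate barrel samples of the older Malbec tested by both bleaching and HPLC or the pH-differential assay. Bleaching relies on a subtraction that magnifies variation as pigment polymerizes, so its coefficient of variation (CV) can hit 30–50% while color intensity varies by 3%. The alternatives may manage 3–10%, but that gap is unexplained and thinly supported.

Put each measured CV into n = (t × CV/15)², using the 95% t for n − 1 degrees of freedom. Your dozen easily covers 10%, whereas 37% demands about 26 barrels.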